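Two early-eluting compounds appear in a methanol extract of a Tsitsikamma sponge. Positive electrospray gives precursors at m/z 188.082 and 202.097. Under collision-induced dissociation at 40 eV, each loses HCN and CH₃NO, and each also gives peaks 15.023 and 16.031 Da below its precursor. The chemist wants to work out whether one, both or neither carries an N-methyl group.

A neutral loss records which atoms depart after collision, and an energised ion can reorganise first. The pyrroloiminoquinone core apparently does so, since methyl-free makaluvamine I loses •CH₃ and CH₄. These losses therefore cannot establish a methyl at any mass accuracy.

The precursor's composition, however, is fixed before collision. Replacing a hydrogen with a methyl adds 15.0235 − 1.0078 = 14.0157 Da, and every fragment keeping the methylated core inherits that increment. It follows that we should correct for mass bias, identify the class, and seek the increment in both the precursor and its core fragments.

Here, the HCN and CH₃NO losses suggest unbranched makaluvamines, whose protonated core is 188.0818. The lighter compound is thus putatively unmethylated. The heavier fits 188.0818 + 14.0157 = 202.0975, and its HCN-loss fragment shifts equally, making it putatively N-methyl.

An increment gives no position, so O-methyl or side-chain carbon must be considered, as must S-methyl in sulfur-containing relatives. Placement requires NMR or a standard's retention time and spectrum. This reasoning has had little validation, so test it on authentic makaluvamines I and A.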